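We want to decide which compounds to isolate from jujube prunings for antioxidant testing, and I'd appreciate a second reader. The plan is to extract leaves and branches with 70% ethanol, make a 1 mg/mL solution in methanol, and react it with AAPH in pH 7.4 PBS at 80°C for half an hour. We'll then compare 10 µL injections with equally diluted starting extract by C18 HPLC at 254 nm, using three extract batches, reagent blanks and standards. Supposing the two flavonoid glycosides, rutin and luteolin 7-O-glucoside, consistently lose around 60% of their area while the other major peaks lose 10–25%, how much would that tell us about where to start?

The detector responds to whatever absorbs at 254 nm at a given retention time, so I am measuring the disappearance of each parent compound. Its absorption coefficient cancels in the percentage loss. AAPH decomposes quickly at 80°C, with a half-life of very roughly half an hour, so peroxyl radicals should be available, and the compounds that react fastest should lose the largest fraction.

What would I see if these two were not scavengers? Heat alone could shrink their peaks, and an unheated comparison would not reveal that. But it would have to remove roughly 35–50 percentage points more from them than from their neighbours to explain the gap. Their glycosidic bonds should survive half an hour near neutrality, and although some air oxidation is plausible, I would expect it to be considerably smaller. Both also carry a catechol B ring, exactly the structure I would expect to react preferentially with radicals. One vial heated in PBS without AAPH would measure the background loss.

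Could I be missing something better? Co-eluting oxidation products could mask a loss, and weak absorbers or tannins spread across the baseline could escape notice. That limits the ranking to the resolved peaks, but does not undermine these two hits.

I would therefore start with rutin and luteolin 7-O-glucoside. The result would be good evidence that they are the most radical-reactive of the major visible components, though it would not establish their potency or share of the extract's activity. Since you have standards, you can test those directly before committing to isolation.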